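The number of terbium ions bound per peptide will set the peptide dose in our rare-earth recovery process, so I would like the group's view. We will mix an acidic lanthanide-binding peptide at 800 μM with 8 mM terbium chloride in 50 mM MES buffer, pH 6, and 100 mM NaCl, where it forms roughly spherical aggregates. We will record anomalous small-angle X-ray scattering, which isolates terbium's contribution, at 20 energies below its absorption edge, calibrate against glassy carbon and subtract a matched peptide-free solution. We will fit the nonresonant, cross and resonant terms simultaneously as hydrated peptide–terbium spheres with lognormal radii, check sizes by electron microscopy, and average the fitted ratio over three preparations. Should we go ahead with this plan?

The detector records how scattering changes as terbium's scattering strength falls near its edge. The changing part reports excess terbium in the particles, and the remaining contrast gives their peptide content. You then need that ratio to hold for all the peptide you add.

You also need the terbium in the particles to be bound, and your tenfold excess makes that worth questioning. Subtracting a peptide-free solution removes salt spread evenly through the liquid. It leaves any extra salt gathered within the aggregates, and a sphere made only of complex and water must assign that metal to peptide. You would then overrate the peptide's capacity and add too little.

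Reasoning gives the direction of this error but cannot show that it occurs. Experimental results, so far quite limited, indicate that the fitted ratio can come out around ten times too high, with accumulated salt the suspected cause.

Collect the scattering, but give the spheres a separate terbium chloride phase and report only the peptide phase's ratio. Since different divisions of the metal can fit similarly, test how that ratio moves across plausible densities and volume fractions. Also measure terbium and peptide chemically in washed pellets before fixing the dose. I am confident that the original fit cannot establish binding, though unsure how far off yours would be.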